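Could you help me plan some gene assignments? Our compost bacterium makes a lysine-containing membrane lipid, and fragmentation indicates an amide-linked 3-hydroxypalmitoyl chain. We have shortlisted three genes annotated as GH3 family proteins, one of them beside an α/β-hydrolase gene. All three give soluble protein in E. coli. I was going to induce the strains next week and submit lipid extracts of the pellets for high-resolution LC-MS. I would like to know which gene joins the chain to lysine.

Start by breaking the cells and supplying the substrates yourself. An active GH3-like enzyme can produce nothing detectable in living E. coli, so your pellets could lead you to discard the right gene. A shortage of free fatty acid is the suspected reason, and feeding may fail because the host turns incoming acid into acyl-CoA.

Order palmitate as well as 3-hydroxypalmitate. Despite your lipid's composition, the hydroxy acid may give a much fainter signal.

1. Make cell-free extracts of all three strains and an empty-vector strain, at roughly 1.5 mg/mL protein.
2. For each acid separately, dry 10 µL of a 200 mM stock with 100 µL of 0.1% Triton X-100. Take it up in Tris buffer and sonicate for 20 minutes.
3. Add 100 µL of extract and bring to 200 µL, with final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 1 mM lysine.
4. After 30–60 minutes at 30°C, add 500 µL methanol and 250 µL chloroform, and finish a Bligh–Dyer extraction.
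5. Combine the organic phases from several replicates for LC-MS. Add the masses of the acid and lysine and subtract 18.011 to get the neutral product. Expect [M+H]⁺ at 385.342 with palmitate and 401.337 with the hydroxy acid. In the latter samples, search for diacylated products too.

Believe a peak if the vector control lacks it and leaving out ATP, magnesium or fatty acid sharply reduces it. Then vary the chain length and amino acid. Try adding hydrolase lysate to the hydroxy acid reaction to see whether mature lipid forms, and delete the gene in your isolate if you can.

This recipe rests on a single ornithine enzyme, and the lysine concentration is an untested starting value, so try a range before rejecting a candidate.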